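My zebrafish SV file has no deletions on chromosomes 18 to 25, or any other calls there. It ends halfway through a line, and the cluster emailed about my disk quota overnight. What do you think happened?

You almost certainly ran out of disk space while the file was being written. A VCF ending halfway through a line is truncated, and because calls are usually written in chromosome order, 18 to 25 were never saved. Their absence says nothing about your fish.

1. Check your quota and the job log, which will probably show a write error. Free some space or move the output and temporary directories to scratch.
2. Check that the BAM survived, especially if it was made the same night. Run samtools quickcheck -v on it, then samtools idxstats to confirm that there are reads on all 25 chromosomes. If it is damaged, redo the alignment or sorting and index it again.
3. Delete the partial VCF and rerun the SV calling in full. Regenerate any indexes or downstream results too, as a pipeline may mistake partial files for finished ones.
4. Confirm that the job exits successfully and that bcftools reads the new file without errors. Running bcftools query -f '%CHROM\n' calls.vcf | sort | uniq -c should show calls on every chromosome.

If it stops early again with plenty of space, check the scheduler's record for a time or memory limit. It's also worth checking anything else you wrote overnight, since the same quota could have cut those files short.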